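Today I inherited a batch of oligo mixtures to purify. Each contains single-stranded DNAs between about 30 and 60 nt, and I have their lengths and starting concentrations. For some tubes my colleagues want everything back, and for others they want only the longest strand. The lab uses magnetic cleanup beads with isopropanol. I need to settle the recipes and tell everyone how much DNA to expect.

I cannot assume that 40% isopropanol catches everything, because most DNA under 40 nt stays unbound. At 7.5% PEG, half recovery needs roughly 39% for 58 nt, 48% for 37 nt and 53% for 30 nt. I will use 41% to separate 58 from 37 nt, and 54.5% for general recovery, still losing about two-fifths of any 30-mer. For sample volume X and percentage Q, total volume is V = X/(0.625 − Q/100), including 0.375V of beads (20% PEG, 2.5 M NaCl) and QV/100 of isopropanol. Formulations may differ, so I will check each oligo's recovery by fluorometry first.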